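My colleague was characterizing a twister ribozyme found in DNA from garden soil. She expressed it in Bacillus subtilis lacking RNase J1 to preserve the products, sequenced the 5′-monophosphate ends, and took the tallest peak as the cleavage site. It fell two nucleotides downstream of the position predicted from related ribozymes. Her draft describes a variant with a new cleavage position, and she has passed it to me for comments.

The claim is premature. Twister cleavage yields a 5′-hydroxyl, so this library cannot show the original end. In this host, an unknown activity shortens the hydroxyl-ended products of glmS and EndoA by two nucleotides, leaving ligatable monophosphates. Her peak sits exactly where ordinary cleavage followed by that trimming would put it. Because this remains an inference for twister, she should phosphorylate an aliquot with polynucleotide kinase and sequence it again. A new peak two nucleotides upstream of the present one would support the conventional site.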